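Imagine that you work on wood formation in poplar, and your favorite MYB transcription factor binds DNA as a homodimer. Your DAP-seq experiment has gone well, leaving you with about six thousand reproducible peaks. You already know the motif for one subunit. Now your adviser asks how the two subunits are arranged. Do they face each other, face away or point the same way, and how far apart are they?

You would naturally count pairs of consensus matches at each orientation and gap. Do that, using a background with the same monomer abundance. But notice your assumption, which is that a subunit reads the same bases however close its partner gets. With a gap of zero or one base pair, that can fail so badly that one half becomes unrecognizable. You could miss your most frequent dimeric site, and tolerating a mismatch probably won't save you. An empty count at tight or overlapping spacing settles nothing.

So let the protein show you the entire site. Perform high-throughput SELEX on long random inserts, with full-length protein, because fragments can prefer other spacings. Turn each enriched seed and its single-mismatch neighbors into a matrix. Permit several per arrangement, and never require either half to look like the monomer.

Could you manage with peaks alone? Six thousand sequences sample long motifs poorly. You could orient and align single monomer hits and build matrices from subsets sharing an enriched word at a fixed offset, but that idea is untested, so hold some peaks back for validation.

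Now scan, starting at p = 0.00001. Enrichment is hits in real peaks over hits in shuffled peaks. And here is the control to remember: change the informative bases in the matrix's strange half, and scan again. You want matches to fall severalfold. Otherwise, you may just have rediscovered the ordinary half.

Then rank bound and unbound windows by best match. Does adding each dimer to the monomers raise the area under the precision–recall curve? That supports an altered motif, although real conventional dimers may add little. Examine peaks where only the dimer scores well.

Finally, give your adviser the enriched conventional arrangements and validated altered ones, with matrices and gel shifts against a single-site probe. If you borrowed a matrix, see whether simulated sequences selected with a looser motif explain its enrichment. Drastic alteration has seldom been thoroughly validated, and close paralogs can differ. If your learned halves match the monomer, your counts should suffice.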